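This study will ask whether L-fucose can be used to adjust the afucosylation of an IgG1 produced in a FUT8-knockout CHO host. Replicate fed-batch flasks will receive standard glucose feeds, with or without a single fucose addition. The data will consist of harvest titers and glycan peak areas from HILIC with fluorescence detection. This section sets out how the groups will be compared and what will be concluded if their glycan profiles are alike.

For each flask, we will subtract high-mannose glycans from total afucosylated glycans to obtain complex afucosylation, then divide by the control mean. We will report the group difference with its uncertainty, alongside titer.

In CHO cells able to fucosylate antibodies, a flat result from this design would be weak grounds for rejection. Fucose can do little when added above a full glucose ration, yet lower complex afucosylation when it takes the place of a substantial part of that ration. Findings vary among laboratories, so anyone using such cells should compare the two regimens directly.

Our host, however, lacks FUT8, the enzyme that attaches core fucose. No change in the amount, timing or proportion of sugar can supply that activity, and the antibody is expected to lack core fucose in both groups. An unchanged profile can therefore be taken at face value.

No further feeding arms will be included. If the groups agree, we will record fucose as inactive for adjusting core fucosylation in this host.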